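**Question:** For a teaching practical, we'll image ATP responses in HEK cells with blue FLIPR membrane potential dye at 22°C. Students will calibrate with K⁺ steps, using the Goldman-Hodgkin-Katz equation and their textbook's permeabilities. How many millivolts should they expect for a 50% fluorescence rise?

**Best answer:** You're fixing part of the model untested, and any error there passes into whatever gets fitted. In brain imaging, allowing too few overlapping networks probably forces distinct signals together, producing spurious connections.

Here, overstated Na⁺ and Cl⁻ permeabilities would compress the voltage axis and inflate the dye's fitted apparent charge, z. At the usual −0.7, your rise means about 15 mV, but students could get 7–10.

Have them regress log fluorescence on log K⁺ above 10 mM, with an intercept, and take the slope as |z|. This Nernst calibration can land within about 10% of voltage clamp, provided K⁺ dominates the potential, which even HEK cells don't guarantee. A magnitude of 1 or more suggests underestimated changes. One well below 0.6 may mean weaker depolarisation than Nernst predicts and at least twofold overestimates, so verify it electrically before use.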